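What happens to the real cases that a screen cannot recognise? Gene editors often seek guide RNAs only beside the short DNA motif that the Cas9 enzyme prefers. It also recognises a second motif weakly, sometimes well enough to nick a strand usefully, so workable guides never get tested.

Microscopists face a related problem when a fluorescent reporter marks synapses silenced by an enzyme. The enzyme works at expression levels too low for visible fluorescence, so some silenced synapses join the controls and shrink the measured difference. In both fields, the clearest examples have become the definition.

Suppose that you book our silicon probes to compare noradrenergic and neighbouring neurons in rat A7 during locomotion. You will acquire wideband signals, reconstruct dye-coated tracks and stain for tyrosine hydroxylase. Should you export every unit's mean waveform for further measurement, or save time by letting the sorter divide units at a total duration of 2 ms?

The automatic split rests on one absolute size, and whenever classes overlap in size, their less typical members get misfiled. Briefer noradrenergic spikes would be overlooked like the guides, then contaminate your comparison group like the dark synapses. Slow ordinary spikes could cross the other way, further blurring any difference. This overlap occurs with glass electrodes, and we suspect it with probes.

We recommend exporting. Unlike an invisible reporter, these waveforms offer another clue: putative noradrenergic spikes, even unnotched ones, have a late trough for the length of their first phase. Filter at 0.3–3 kHz, turn the main peak upward, and divide onset-to-trough time (D3) by onset-to-zero-crossing time (D2). Start with candidates above about 1.7 that lie among stained neurons. Because that value comes from glass electrodes, move it to the gap in your own histogram, and do not force a split if none appears.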